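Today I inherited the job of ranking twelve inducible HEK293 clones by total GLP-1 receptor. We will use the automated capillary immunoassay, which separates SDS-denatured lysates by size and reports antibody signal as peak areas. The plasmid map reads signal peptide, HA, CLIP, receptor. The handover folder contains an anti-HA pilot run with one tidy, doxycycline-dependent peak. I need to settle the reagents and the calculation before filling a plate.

I should detect with an anti-SNAP antiserum that recognizes CLIP and add the mature and immature peak areas together. With these N-terminal tags, anti-HA can fail to see the mature, N-glycosylated receptor despite denaturation, and moving from a membrane to a capillary gives me no reason to expect otherwise. The pilot peak could be a small immature pool, in which case I would be ranking clones by their processing backlog.

My first plate needs parental, uninduced and induced lysates, plus one from cells kept in about 6 µM tunicamycin throughout induction. In the anti-SNAP/CLIP traces, I will discard peaks present in parental cells. The peak of higher apparent mass that gives way to a lower one with tunicamycin is the mature receptor.

Each clone then gets a score of (mature area + immature area) / loading signal, after baseline subtraction.

The evidence comes only from qualitative blots of a single construct, so I will run anti-HA in neighboring capillaries on the same lysates. It stays in the assay only if its peak pattern matches.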